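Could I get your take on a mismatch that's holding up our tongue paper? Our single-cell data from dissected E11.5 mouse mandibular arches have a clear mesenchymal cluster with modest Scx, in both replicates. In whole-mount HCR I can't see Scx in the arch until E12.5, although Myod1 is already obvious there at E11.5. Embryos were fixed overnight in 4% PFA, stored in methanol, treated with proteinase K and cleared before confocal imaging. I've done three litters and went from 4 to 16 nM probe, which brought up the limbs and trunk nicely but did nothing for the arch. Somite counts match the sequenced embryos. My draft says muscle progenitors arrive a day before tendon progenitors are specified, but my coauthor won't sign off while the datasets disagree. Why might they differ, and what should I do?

Most likely Scx is present at E11.5, but fixed whole mounts can miss weak expression in facial mesenchyme, making the weaker gene seem to start later. Sequencing pools weak expression across a cluster, whereas imaging needs local contrast. Poor probe access may contribute, though that's unproven. Neither extra probe nor bright limbs, trunk and Myod1 validates a negative for arch Scx. Your coauthor is right to hold off.

I wouldn't run more whole mounts. Call onset for both genes on fresh-frozen sections, since your fixed stock may also miss it. Freeze unfixed E10.5, E11.5 and E12.5 heads in OCT, cut serial 12 to 20 µm sections, and fix on the slide in cold 4% PFA for 15 minutes. Run HCR without proteinase K (or RNAscope) for Scx, Myod1 and a marker of that cluster. Include limb and adjacent negative controls, and count puncta per cell in several embryos. Go younger if E10.5 is positive. If sections are negative, qPCR on separately dissected tongue primordium and remaining arch can locate the source.

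Meanwhile, check the cluster's identity, since the dissection could have included neighboring tissue. Mandibular mesenchyme should be Hox negative and express Prrx1 and Dlx genes, with Hand2 distally. Also see whether Scx accompanies Mkx or Tnmd, though their absence this early means little, or Sox9, which could indicate progenitors that aren't committed to tendon.

Drop the one-day claim, because detection doesn't date specification, and if both genes first appear at the same stage, their order is unresolved. For now, you can safely write: "Myod1 (whole-mount HCR) and Scx (single-cell sequencing) are both detectable in the mandibular arch by E11.5."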